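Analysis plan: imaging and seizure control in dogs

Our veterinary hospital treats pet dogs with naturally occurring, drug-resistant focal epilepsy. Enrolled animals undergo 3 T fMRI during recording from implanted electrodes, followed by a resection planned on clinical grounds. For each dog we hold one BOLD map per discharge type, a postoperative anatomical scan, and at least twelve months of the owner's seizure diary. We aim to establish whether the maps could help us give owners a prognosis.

We will predict failure only when no significant cluster was removed. Scoring the strongest peak alone is too pessimistic in people, who often do well after losing a weaker cluster. Contacts attenuate signal within about 1.75 cm and may push the real focus down the ranking. The human evidence is limited and inconsistent between labs, so we must check whether the rule holds in dogs.

We will first threshold positive responses at z > 3.1 and cluster P < 0.01, calling the peaks of the two leading clusters z1 and z2. Medium confidence means 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence means 0.025·z1 + 0.080·(z1 − z2) > 0.302. Maps must reach at least medium confidence, which may exclude about half.

After coregistering the cavity, we will call a map fully concordant if its top voxel is inside. It is partially concordant if that voxel is outside but within 2 cm and its cluster overlaps the cavity. It is partially discordant if the leading cluster is wholly spared but another is resected, and fully discordant if none is resected. Any map fitting no definition will be listed separately.

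Diaries will be graded by analogy with Engel I–II and III–IV. Fisher's exact test will compare only the two full categories. Both partial categories will be tabulated as indeterminate, even though they may hold two fifths of retained maps. We will pool them solely in a sensitivity analysis, to see whether predictions of failure become less reliable.

Finally, we will vary the threshold, measure how close resected secondary clusters lie to contacts, and inspect each dog's other confident maps for an unresected focus. Our report will note that maps from one animal are not independent and that removing the peak does not guarantee seizure control.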